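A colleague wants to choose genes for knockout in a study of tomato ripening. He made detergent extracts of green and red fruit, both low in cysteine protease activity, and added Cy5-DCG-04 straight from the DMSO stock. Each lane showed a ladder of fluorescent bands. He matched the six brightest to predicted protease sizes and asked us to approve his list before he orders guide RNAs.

The list should wait, because most of those bands may not be proteases. The stock probe is an ethyl ester, which can label extracts nonspecifically and obscure scarce targets. He should first convert it to the free acid in 10 mM NaOH and 10% DMSO for one hour, then label at 1 µM and pH 5.5. Since the benefit has only qualitative support, he should run both forms, with and without E-64 pretreatment. Only competed bands deserve follow-up, and their identities need confirming before he picks genes.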